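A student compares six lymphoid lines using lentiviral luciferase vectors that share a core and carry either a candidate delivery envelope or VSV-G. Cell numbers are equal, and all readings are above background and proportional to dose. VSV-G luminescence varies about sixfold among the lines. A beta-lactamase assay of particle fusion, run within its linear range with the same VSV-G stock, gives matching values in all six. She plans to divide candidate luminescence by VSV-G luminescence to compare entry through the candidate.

A reporter signal reflects both entry through the envelope and the cell's support for the later steps of the core.

**Question 1. When would dividing by VSV-G give a misleading answer?**

It misleads when VSV-G entry itself differs among lines. A line that admits VSV-G poorly may admit another envelope well, and its ratio is then inflated by the size of the VSV-G deficit.

**Question 2. Does that concern apply to these six lines?**

It does not. The fusion assay measures delivery into the cytoplasm without requiring luciferase expression, and it shows equal VSV-G entry. The sixfold spread therefore arises afterwards, in steps such as reverse transcription or expression. Those steps belong to the shared core, and their variation is what she wants to remove.

**Question 3. What should she calculate?**

She should proceed as planned. For each line, she subtracts the envelope-free background from both readings and divides the candidate signal by the VSV-G signal. Using the same stocks and volumes throughout, she can compare these ratios, with their replicate uncertainty, as estimates of relative entry.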